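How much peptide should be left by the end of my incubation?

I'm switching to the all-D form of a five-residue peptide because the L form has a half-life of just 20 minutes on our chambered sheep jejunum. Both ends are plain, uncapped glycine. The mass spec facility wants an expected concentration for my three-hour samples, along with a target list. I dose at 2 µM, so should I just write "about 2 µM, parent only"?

Tell them about 90 nM, and request products missing either or both terminal glycines. Those residues have no D version, so mucosal enzymes can keep clipping them, and the commonest fragment may differ from your L form's.

Budget for only double the L half-life, or 40 minutes. Survival is then 2^(−180/40), around 4%. Allowing a twofold error in half-life gives roughly 4 to 420 nM, so ask for standards reaching that low.

This rule is tentative and labs disagree, so verify it with several samples during the first 80 minutes.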